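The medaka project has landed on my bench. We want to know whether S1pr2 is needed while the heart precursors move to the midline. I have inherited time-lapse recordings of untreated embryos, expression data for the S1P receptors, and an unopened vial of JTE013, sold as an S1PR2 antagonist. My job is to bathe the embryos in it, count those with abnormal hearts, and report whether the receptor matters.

Normal hearts would tell me little unless I knew the drug blocked medaka S1pr2. Mammalian labels can mislead in fish. In zebrafish, 50 µM JTE013 fails to rescue S1pr2 overexpression, the nominal S1PR3 blocker TY52156 acts on S1pr1 at 100 µM, and 50 µM VPC23019 appears broadly active. Those assignments are provisional, and I cannot carry them into medaka either. I can borrow the way of testing them.

I will make mRNA for medaka s1pr2 and the other receptors expressed near the heart field. I will inject each separately at the one-cell stage, titrating until I get a consistent defect. Any receptor without a scorable defect will have to remain unassigned.

Next I will expose every group to each antagonist or vehicle from early gastrulation until scoring, using medaka staging and a range of tolerated doses. I want a drug and dose that lower the affected fraction only in the s1pr2 group. If one qualifies, I will use it on hearts and confirm by CRISPR knockout. Otherwise, I will rely on genetics.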